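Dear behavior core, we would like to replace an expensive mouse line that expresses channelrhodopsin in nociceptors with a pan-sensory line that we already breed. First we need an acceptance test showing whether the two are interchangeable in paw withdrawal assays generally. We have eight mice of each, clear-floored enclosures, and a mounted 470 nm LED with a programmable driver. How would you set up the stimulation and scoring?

You are hoping to show sameness, which makes the choice of test input critical. The convenient input is a sudden one, but it drives all responsive cells in step, and may thereby conceal what distinguishes a mixture from one of its components.

Your cheaper line adds touch fibers to the nociceptors. These may inhibit nociceptive signaling when activation builds gradually, although the idea hasn't been tested. A validation using only square pulses would lean toward passing the substitute, and the discrepancy could surface later in somebody's experiment with slower stimulation.

We would make the light's time course part of the acceptance test, because agreement under brief pulses doesn't guarantee agreement under a ramp. First find each mouse's 50% threshold with 100 ms pulses, five at each of five intensities, and then test above threshold. Counterbalance those suprathreshold trials with at least seven linear 15 s ramps, allowing two minutes or more between trials and stopping the light at withdrawal. Both lines get the same peak, provisionally one that makes the faster line respond in 1–2 s. Score nonresponses as censored, and obtain a median and a coefficient of variation for each mouse. Set your tolerances beforehand, and accept the substitute only if it meets them under both waveforms, for within-mouse consistency as well as typical latency.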